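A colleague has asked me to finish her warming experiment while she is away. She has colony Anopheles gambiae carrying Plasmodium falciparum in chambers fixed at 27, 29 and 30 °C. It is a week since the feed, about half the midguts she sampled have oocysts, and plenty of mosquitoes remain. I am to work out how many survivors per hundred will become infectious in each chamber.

Most people would simply report the oocyst percentage. But above 28 °C, established infections increasingly fail. Nearly all reach the glands in moderate warmth, against perhaps one in seven at 30 °C, though that figure rests on little evidence. So I'll dissect glands daily until positivity flattens, then divide each chamber's plateau by its oocyst prevalence. The plateau answers her question, and the ratio estimates conversion as its own probability, apart from establishment and speed. If a curve is still climbing, I must keep sampling before calling it failure.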